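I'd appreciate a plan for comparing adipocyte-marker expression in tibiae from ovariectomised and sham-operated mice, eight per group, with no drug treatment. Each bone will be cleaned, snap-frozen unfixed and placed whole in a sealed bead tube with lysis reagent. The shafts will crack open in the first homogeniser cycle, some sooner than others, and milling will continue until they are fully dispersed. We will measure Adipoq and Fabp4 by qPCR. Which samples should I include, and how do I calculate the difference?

Discarding the bones that crack early would throw away valid samples. A broken cortex is a concern when fat volume is measured by μCT in decalcified, osmium-stained tibiae. In that assay, proximally ruptured bones read low for proximal and total fat despite good distal staining, so those results are taken from intact bones. Your bones will open inside a sealed tube, where all the marrow enters the lysate, and you are measuring no stained volume. The standard expression workflow applies.

1. Clean every tibia in the same way, removing attached muscle and fat, since outside adipose tissue also expresses both markers.
2. Balance the surgical groups across extraction batches, and homogenise each bone completely.
3. Extract the RNA, remove genomic DNA, and apply your normal purity and integrity criteria to all samples.
4. Reverse-transcribe equal amounts of RNA. Run both targets and your reference genes in technical replicates, with no-template and no-reverse-transcriptase controls. Confirm that the references are stable between groups and that amplification efficiencies are similar and close to 100%.
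5. Average the technical replicates. For each mouse and target, calculate ΔCt by subtracting the mean reference Ct from the target Ct.
6. Compare ΔCt values between groups, treating the mouse as the unit of analysis.
7. Subtract the mean sham ΔCt from the mean ovariectomised ΔCt to obtain ΔΔCt. Report the fold change as 2^(−ΔΔCt), with a confidence interval, and describe it as whole-tibia marker expression.

There is no need to score the cracks or analyse early-cracking bones separately. Include every sample that passes the ordinary RNA and qPCR checks, and make the comparison as planned.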